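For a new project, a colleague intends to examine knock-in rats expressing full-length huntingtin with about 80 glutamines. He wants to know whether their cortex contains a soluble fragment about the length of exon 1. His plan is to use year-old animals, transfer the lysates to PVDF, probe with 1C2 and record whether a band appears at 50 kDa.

This plan could not support a negative answer. In truncated 140Q knock-in mice, 1C2 leaves the exon 1-sized fragment undetected on blots where mEM48 reveals it. mEM48 also finds it in cortex and striatum of full-length 140Q mice. Its advantage is unproven in rats with a shorter repeat, and even the mouse results vary by laboratory, so he should treat the mouse procedure as a starting point and verify it.

1. He should check the allele first. mEM48 needs its epitope immediately after the proline-rich region of human exon 1. If that is missing, 1B12 or 11G2 is worth trying, provided the allele encodes the exact exon 1 C-terminus that they recognize. Both work on direct knock-in blots, though their standing relative to mEM48 is unsettled.
2. He should add rats aged two to four months. In mouse striatum, the soluble band can vanish by a year as aggregates collect, although the timing in rat cortex may differ.
3. He should run whole cortex lysate, sonicated in RIPA buffer, on a 4-20% Tris-glycine gel.
4. He should replace PVDF with nitrocellulose and include the stacking region to capture aggregates. A good full-length band on PVDF does not show that the fragment was retained.
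5. He should drop the 50 kDa criterion, which applies to roughly 140 glutamines on Tris-glycine gradients. His marker should be an exon 1 protein with about 80 glutamines, run on the same gel.
6. He should load young knock-in, wild-type rat and diluted control lysates twice, then probe one set with mEM48, initially at 1:50, and one with 1C2.

A band qualifies only if it migrates with the control and does not appear in wild type. He should run this pilot, with mEM48 as first choice if the epitope is present, before committing the older rats.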